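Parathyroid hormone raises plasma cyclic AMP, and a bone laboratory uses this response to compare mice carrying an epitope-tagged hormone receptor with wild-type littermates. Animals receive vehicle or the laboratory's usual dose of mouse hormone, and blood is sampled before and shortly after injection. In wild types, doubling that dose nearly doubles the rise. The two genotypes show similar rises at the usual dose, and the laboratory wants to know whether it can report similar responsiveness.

Let the rise above vehicle be R = M × d/(d + E), where M is the maximum, d the dose and E the wild-type half-maximal dose. If the tag reduces potency k-fold without changing M, the ratio of tagged to wild-type responses is Q = (d + E)/(d + kE).

When d greatly exceeds kE, Q approaches one despite the defect. This is how strong doses hide lost sensitivity, and why such experiments need a near-threshold dose paired with a higher one.

Doubling the dose, however, multiplies the wild-type response by 2(d + E)/(2d + E). That factor is close to two only when d is well below E, so this laboratory is working far from the plateau. There Q approaches 1/k, and a threefold potency loss would leave only about a third of the response.

The ordinary comparison therefore holds. Calculate each animal's change from baseline, test the genotype-by-treatment interaction, and examine its confidence interval. If the interval excludes differences large enough to matter, report similar responsiveness using the data already collected.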